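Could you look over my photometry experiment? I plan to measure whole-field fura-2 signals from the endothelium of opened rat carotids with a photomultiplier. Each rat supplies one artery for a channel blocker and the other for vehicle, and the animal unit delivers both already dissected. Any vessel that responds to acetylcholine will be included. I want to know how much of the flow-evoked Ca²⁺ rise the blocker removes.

Begin by asking how the unit kills the rats. Certain pentobarbital formulations leave virtually no flow response to block, even in washed tissue. Pentoject can do this, whereas Euthatal apparently does not. Pairing offers no protection because both arteries share the exposure, and both would still meet your acetylcholine criterion.

1. Arrange euthanasia by gradual CO₂ fill at the locally approved rate, confirmed by femoral exsanguination.
2. If the unit needs a barbiturate, obtain its brand, manufacturer, batch and excipients. Test its flow responses against CO₂ in a few animals, and retest whenever the product changes. Evidence is limited to one laboratory, so do this whichever brand they stock.
3. Before adding blocker, demonstrate two similar responses, 20 minutes apart, to 2–2.5 dyn/cm² alone. Use fresh saline containing 5 mM glucose and 2 mM pyruvate.
4. Challenge separately with 100 nM acetylcholine. Your photomultiplier cannot count responding cells, so image the pilot vessels with a camera too.

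If untreated arteries respond only to acetylcholine, pause and investigate perfusion and the euthanasia product.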